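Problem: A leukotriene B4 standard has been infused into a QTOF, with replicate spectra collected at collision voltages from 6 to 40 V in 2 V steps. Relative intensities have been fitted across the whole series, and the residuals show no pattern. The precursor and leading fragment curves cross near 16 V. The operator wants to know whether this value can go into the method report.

Rejecting this crossover because it lies below 18 would discard a sound measurement. That concern arises on the Q Exactive HF, where lipid mediator spectra are often flat below a normalized collision energy of about 18, making fitted crossings there unreliable. These spectra came from a QTOF with settings in volts, to which that limit does not carry over.

Action: Keep all the low-voltage points and the existing fit. Confirm that measured points on either side bracket the crossing, then report about 16 V together with the instrument type.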